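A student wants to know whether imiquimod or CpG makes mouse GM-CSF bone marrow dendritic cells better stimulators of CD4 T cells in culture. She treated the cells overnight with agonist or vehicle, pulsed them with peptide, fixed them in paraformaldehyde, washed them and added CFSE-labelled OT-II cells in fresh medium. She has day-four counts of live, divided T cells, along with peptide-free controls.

Proliferation reflects stimulation minus suppression. Live dendritic cells cultured with TLR7/9 agonists release nitric oxide and prostaglandin E2. Either restrains T cells, so exposing the stimulation normally takes L-NMMA plus indomethacin, with uninhibited wells alongside to measure suppression.

These dendritic cells, however, were fixed and washed, and cannot produce either mediator. That suppression term drops out, leaving stimulation, so the ordinary comparison holds without inhibitors. Check that peptide-free wells stayed undivided, then calculate:

Relative stimulation = divided cells with agonist and peptide ÷ divided cells with vehicle and peptide.

Rank the treatments directly on that ratio.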